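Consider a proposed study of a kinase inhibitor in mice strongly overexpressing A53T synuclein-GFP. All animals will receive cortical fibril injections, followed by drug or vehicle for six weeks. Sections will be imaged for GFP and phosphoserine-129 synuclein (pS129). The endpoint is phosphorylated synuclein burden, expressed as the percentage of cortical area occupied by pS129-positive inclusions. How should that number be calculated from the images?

Total inclusion area consists of a stained part, P, and an unstained part, U. For sampled cortical area A, total burden is 100(P + U)/A, while phosphorylated burden is 100P/A.

Dropping unstained inclusions can matter when estimating cell death in these mice, because such objects often accompany pyknotic nuclei. Here the endpoint is phosphorylated material, so U lies outside it by definition, whatever those objects contain.

Apply one pS129 threshold to both groups, sum the positive inclusion area, and compare 100P/A per mouse between drug and vehicle.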